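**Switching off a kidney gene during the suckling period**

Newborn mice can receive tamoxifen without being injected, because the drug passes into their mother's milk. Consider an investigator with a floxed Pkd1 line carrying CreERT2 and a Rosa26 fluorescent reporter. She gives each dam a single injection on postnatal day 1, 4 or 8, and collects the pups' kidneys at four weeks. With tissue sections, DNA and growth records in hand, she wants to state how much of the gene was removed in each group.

Most people would measure the youngest group and scale by body weight, perhaps checking reporter fluorescence for reassurance. This can overstate late deletion by an order of magnitude. Measured Pkd1 deletion may drop from tens of percent to about 1% after the first week, and a reporter need not follow it. The pattern rests on little evidence, so each allele and Cre line needs its own calibration.

Measure the target locus separately for every injection day, using several litters. In duplex droplet PCR, divide copies inside the floxed region by copies outside it, then normalize to wild type. Subtract the result from one and multiply by 200 for flox/+ mice, or by 100 for flox/flox mice, to obtain percent deletion.

This ratio has two weaknesses. Its noise can amount to several percentage points, and excised DNA surviving as circles still registers as undeleted. Therefore, confirm all three ages with a calibrated assay spanning the recombined junction, alongside uninduced controls. Size the day 8 assay for 1% or less, combining wells until at least 100 positives have been counted.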